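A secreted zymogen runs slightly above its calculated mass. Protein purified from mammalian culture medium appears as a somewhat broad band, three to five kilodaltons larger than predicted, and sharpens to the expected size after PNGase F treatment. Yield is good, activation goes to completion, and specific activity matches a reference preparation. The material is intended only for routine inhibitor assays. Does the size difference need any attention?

No, the size difference needs no attention. A broad band a few kilodaltons too large that sharpens to the predicted mass with PNGase F is the normal signature of N-linked glycosylation on a protein secreted by mammalian cells. The shift would fit one or two glycans, and the breadth comes from natural variation in their processing.

Complete activation and a specific activity matching the reference are the checks that matter for inhibitor assays, so use the preparation as it is. Leave the glycans on, since they often help solubility and stability. If you measure concentration by A280, the molar extinction coefficient calculated from the sequence still applies, because the sugars contribute essentially nothing at that wavelength.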